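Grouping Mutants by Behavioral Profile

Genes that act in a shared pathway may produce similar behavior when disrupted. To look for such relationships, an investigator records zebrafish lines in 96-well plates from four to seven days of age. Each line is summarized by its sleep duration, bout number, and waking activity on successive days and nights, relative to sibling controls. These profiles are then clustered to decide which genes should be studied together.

Useful clusters require stable recording conditions. In open wells, evaporation and daily refilling make salinity rise and fall, so profiles may partly reflect responses to husbandry.

Cover every plate with transparent qPCR film, pressed onto the dry rims of full wells, and keep it on throughout. Before calculating profiles, remove wells containing bubbles, which can corrupt tracking. Although oxygen would seem limiting, larvae tolerate this period sealed and reportedly sustain their behavior better. That advantage is unmeasured, and its attribution to salinity is unproven. Verify that controls remain strongly rhythmic through the final day.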